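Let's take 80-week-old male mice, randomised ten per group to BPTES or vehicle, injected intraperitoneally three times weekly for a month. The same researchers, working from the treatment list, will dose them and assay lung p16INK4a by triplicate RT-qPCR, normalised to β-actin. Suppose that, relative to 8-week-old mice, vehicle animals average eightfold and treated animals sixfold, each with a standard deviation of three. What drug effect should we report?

Let's put the numbers up first. Going from eightfold to sixfold is a 25% reduction, or about 0.4 of a PCR cycle. With ten mice per group and a standard deviation of three, the two-unit difference has a standard error of about 1.34. The qPCR triplicates do not increase our number of animals.

Now suppose our conclusion proves wrong despite tidy triplicates and clean controls. Working backwards, we could have introduced a difference because we knew the treatments, perhaps by sampling different lung regions, processing one group first or selectively repeating odd wells. Those choices would need to produce about 0.4 cycle to explain everything. That is possible with loose handling, but the readout comes from an instrument, and normalisation removes much of the variation in input. With a fixed lobe, mixed processing order and common analysis settings, we have little reason to expect that much bias.

We could also have been misled by β-actin, since a 33% rise would produce the entire apparent reduction while replicating perfectly. Changes in lung cell composition could move it, but nothing here indicates a drug-induced rise that large, and a second reference gene would check it. The young calibrator is shared, so it cancels from the treated-to-vehicle ratio.

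The likelier route to a wrong answer is simply overreading the variation between mice. We have a t value of about 1.5 and p of about 0.15, and only roughly 30% power to detect a true effect of this size.

We should report an estimated 25% lower lung p16INK4a mRNA with BPTES than with vehicle, with a rough 95% confidence interval from 50% lower to 15% higher. On the young-mouse scale, that is a reduction of 2.0 units, with an interval of −0.8 to 4.8. The result is compatible with a useful reduction but does not establish one, nor does it demonstrate senescent-cell clearance.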